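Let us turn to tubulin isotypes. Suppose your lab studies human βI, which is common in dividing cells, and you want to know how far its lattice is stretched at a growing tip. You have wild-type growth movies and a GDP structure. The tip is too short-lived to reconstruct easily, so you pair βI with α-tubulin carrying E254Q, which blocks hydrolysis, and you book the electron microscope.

Now, that tiny substitution sits in every dimer, and the lattice probably magnifies it. With βIII, pure Q races ahead of wild type, overnucleates, curls, and shows just half the stretch of our best mimic. So dilute it with a second mutant, using roughly one fifth E254Q and four fifths E254N. You have changed isotype, so titrate afresh until growth speed matches your own wild type. Then ask about things you never adjusted. Are nucleation, stiffness and protofilament number right too? If so, that mixture is what you freeze.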